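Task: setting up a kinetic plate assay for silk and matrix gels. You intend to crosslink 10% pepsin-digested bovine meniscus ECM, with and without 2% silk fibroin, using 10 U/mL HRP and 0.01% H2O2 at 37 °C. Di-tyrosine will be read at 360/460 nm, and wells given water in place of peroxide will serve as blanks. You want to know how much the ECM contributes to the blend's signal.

Those blanks lack peroxide, so they miss the fluorescence this ECM loses during its first ten minutes with both reagents. Subtracting them, or the starting value, can produce negative curves.

Instead, give ECM-only wells HRP and peroxide, set zero at their lowest early reading, and list the loss separately. Nobody has yet checked this against standard subtraction for accuracy. Include silk-only wells, and subtract first readings from these and the blend. Compare the blend with the two component curves added together, allowing for a shortfall as large as the listed loss.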